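Chromatography is supposed to tell dairy chemists how much whey protein survives enzymatic cross-linking. According to my reading, the peaks can stay level while the protein disappears, probably because newly linked products exit at the same moment. Electrophoresis exposes the loss.

Horse breeders, meanwhile, can collect sperm from above a dense liquid layer and gain little in DNA quality, since broken and sound cells are both buoyant enough to sit there. In each case a shared location conceals an unwanted population.

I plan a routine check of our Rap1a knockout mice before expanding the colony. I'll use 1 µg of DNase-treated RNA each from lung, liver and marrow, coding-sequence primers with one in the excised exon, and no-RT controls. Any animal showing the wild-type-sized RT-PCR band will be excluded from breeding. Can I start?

My rule trusts location too, and so can't tell apart products that coincide. As with whey, the signal could remain when its rightful owner is gone. Rap1a has two transcribed retrocopies, old spliced messages now resident elsewhere in the genome, which can supply both primer sites without troubling my no-RT controls. I'd be excluding perfectly good nulls.

I need a second property, and with equal lengths it must be sequence. Before starting, I'll pull the intronless matches from the genome and identify a parent-only restriction site. I'll digest both genotypes' products, verify complete cutting on pure parental product, and judge animals by whether the parental fragments disappear. Then I'll sequence several clones from any remaining knockout band.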